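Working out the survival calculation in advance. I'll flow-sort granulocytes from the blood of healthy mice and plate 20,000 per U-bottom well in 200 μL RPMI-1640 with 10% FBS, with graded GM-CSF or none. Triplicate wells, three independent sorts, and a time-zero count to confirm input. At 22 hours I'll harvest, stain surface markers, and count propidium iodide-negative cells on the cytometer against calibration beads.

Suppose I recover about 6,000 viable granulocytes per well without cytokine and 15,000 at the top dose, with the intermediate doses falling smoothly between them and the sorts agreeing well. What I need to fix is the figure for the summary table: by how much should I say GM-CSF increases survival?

Your counts measure survival only if no new cells appear, and GM-CSF is a growth factor, so division is worth considering. To explain the difference, it would have to supply 9,000 extra cells per well in 22 hours. Granulocytes in healthy mouse blood are overwhelmingly mature cells that have left the cell cycle, and GM-CSF does not return them to it. Even if 1% of your sorted cells were progenitors and all divided twice, they would add only about 600 cells. That generous estimate falls far short, so proliferation doesn't change the reading.

Recovery could also differ between wells, since GM-CSF makes neutrophils more adhesive and the beads cannot correct for cells left on the plastic. That would tend to understate the benefit, though, and recovering 75% of the input at the top dose leaves limited room for such loss. A consistent harvest with cold EDTA buffer and a look at the emptied wells should be enough.

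Finally, propidium iodide exclusion counts early apoptotic cells as viable while their membranes remain intact. An annexin V assay could give lower percentages and a somewhat different ratio, but that is a different endpoint, and you only need to name yours. Your absolute counts also have the advantage of capturing the loss of cells that have disintegrated, which a percentage of remaining events would miss.

I would report that GM-CSF increased survival 2.5-fold at the top dose, from 30% to 75% of input at 22 hours, a gain of 45 percentage points. Those figures are 6,000 and 15,000 out of 20,000, assuming your time-zero count confirms that input. If it differs, use the measured count for the percentages, and the ratio will still be 2.5. State the dose and define survival as recovered propidium iodide-negative granulocytes.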